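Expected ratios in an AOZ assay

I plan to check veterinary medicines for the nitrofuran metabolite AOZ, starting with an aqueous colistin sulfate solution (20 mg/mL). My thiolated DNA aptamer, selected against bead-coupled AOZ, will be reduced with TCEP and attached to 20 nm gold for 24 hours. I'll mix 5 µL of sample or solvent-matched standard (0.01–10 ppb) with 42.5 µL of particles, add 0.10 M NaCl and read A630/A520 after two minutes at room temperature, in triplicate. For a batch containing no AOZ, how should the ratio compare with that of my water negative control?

Expect the ratio to be well above that of your water control, even with no AOZ present. The particles will probably turn purple or blue, possibly before you add the salt.

The cause is the colistin itself. It is a peptide carrying about five positive charges near neutral pH, whereas your particles stay apart largely because their DNA coat is negatively charged. A trace of it might be harmless, but your roughly tenfold dilution leaves about 2 mg/mL, or 1.5 mM. At typical nanomolar particle concentrations, that is far more positive charge than the DNA can balance. Colistin can therefore neutralise and bridge the particles without any specific recognition by the aptamer, raising A630 at the expense of A520. Thiol anchoring protects against modest NaCl concentrations, but much less against a polycation.

If you score aggregation as AOZ, a clean batch will look contaminated. Solvent-matched standards won't correct this because they lack colistin, and triplicates will simply reproduce it. Dilution is also a poor remedy, since the drug exceeds your top standard two million times by mass.

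Remove the colistin first, for example by ethyl acetate extraction of AOZ, followed by drying and redissolving in assay buffer. Check that a known AOZ-free batch then reads like the blank and that AOZ spiked before extraction is recovered. Confirm any positives by LC-MS/MS.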